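**When uniform conditions bias a comparison**

Unlike candidates seldom work best under the same conditions, so any single protocol flatters those it happens to suit.

The yeast Candida albicans injures cultured cells by growing filaments. In serum-free DMEM, a medium picked for the host cells, most vaginal isolates make few filaments and seem benign. The reference strain filaments readily, so the positive control gives no warning.

Gene prediction shows a similar pattern. Programs learn from known genes bordered by extra DNA, and a long border can reduce one program's exon accuracy while sparing another's. The reason is unknown, but their relative scores partly reflect how the input was prepared.

**Worked case**

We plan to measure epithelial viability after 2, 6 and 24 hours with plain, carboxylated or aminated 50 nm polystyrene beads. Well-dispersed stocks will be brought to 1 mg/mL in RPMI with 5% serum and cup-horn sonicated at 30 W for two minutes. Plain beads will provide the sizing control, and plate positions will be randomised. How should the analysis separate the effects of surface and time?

Sonication occupies the place of the shared medium or border, and the plain bead resembles the reference yeast, passing inspection on behalf of candidates with other needs. If another type clusters, surface becomes confounded with dispersion. No statistical model of these data could then distinguish chemical toxicity from an altered delivered dose.

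Under these conditions, sonication does aggregate aminated beads while leaving the others well dispersed. The mechanism is unresolved, but loss of charge is not sufficient, since vortexed aminated beads are initially mostly single at about −5 mV.

Before collecting viability data, size a vortexed and a sonicated aliquot of every type against a medium blank. Match the dispersions at a polydispersity index of about 0.2 or lower, expecting to use vortexing alone for aminated beads, just before dosing. Measure again at each time point, because even these form small aggregates over 24 hours. Base the surface comparison on times when dispersions still match, and report later differences together with the size drift.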